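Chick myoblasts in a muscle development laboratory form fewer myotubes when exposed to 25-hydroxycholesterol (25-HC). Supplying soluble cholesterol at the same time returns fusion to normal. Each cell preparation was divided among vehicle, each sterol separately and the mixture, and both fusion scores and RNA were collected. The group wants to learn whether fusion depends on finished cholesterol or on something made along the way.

Start with what produces a fusion score. By restraining SREBP-2, 25-HC lowers expression of many biosynthetic enzymes, potentially reducing both intermediates and cholesterol. Either loss could impair fusion.

Added cholesterol could replace the end product while the enzymes stay repressed. It could also relieve the repression, as it can in human T cells despite textbook feedback. Both routes yield normal fusion, so the score cannot choose between them. They differ in SREBP-2 target expression in the mixture, which is therefore the thing to measure.

Assay LDLR, HMGCS1, FDFT1 and DHCR7 in all four treatments. Since PCR product roughly doubles each cycle, relative abundance is 2^(−ΔCt), with ΔCt equal to target Ct minus reference Ct. Dividing by the preparation's vehicle value sets the baseline to one.

Mixture values that remain as low as with 25-HC alone imply probable bypass. Values returning towards one leave supply, resumed synthesis and oxysterol neutralisation unresolved, so intermediates cannot be excluded. Behaviour in T cells does not settle which pattern myoblasts will show.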